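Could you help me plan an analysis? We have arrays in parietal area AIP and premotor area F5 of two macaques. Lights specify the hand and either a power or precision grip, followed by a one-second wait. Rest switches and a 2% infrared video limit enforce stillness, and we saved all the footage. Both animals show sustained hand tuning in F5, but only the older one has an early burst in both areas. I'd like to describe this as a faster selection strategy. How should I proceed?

Accepted trials can contain tiny movements that differ with the instructed hand. Their commands or feedback could create your burst, so test the behavior before proposing a strategy. The first three steps matter most.

1. Extract continuous luminance and centroid position for each hand. Reference them before the lights come on, or you may hide early twitches.

2. For each monkey separately, predict the instructed hand from motion in accepted trials using cross-validated linear discriminant analysis. Cover cue and delay, and compare with shuffled labels.

3. Plot each hand's traces against that animal's tuning, since only one hand may move. If only the older monkey's motion is predictive, report its burst as possibly movement-related and rest planning claims on the younger one. If both are predictive, both need that caveat. If neither is, visible motion is an unlikely explanation, but isometric contraction requires electromyography.

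4. Repeat the decoding for grip to learn whether those results are also affected.

5. To find what the animals share, fit demixed principal component analysis, which separates activity by task factor. For each area, fit each monkey and the pooled neurons. Cross-validate the regularization and extract enough components to capture most variance, perhaps 30.

6. Concatenate each component's time courses across conditions. Retain pooled components with an absolute correlation of at least 0.6 with some component in each monkey, and confirm that nearby cutoffs give the same conclusions.

7. Reconstruct each animal's activity as FDX, where X holds its centered firing rates and D and F are the retained decoder and encoder weights for its neurons. Test tuning again.

8. Report the discarded components, their variance, and which monkey drove them.

Agreement after filtering is partly built in, because the filter removes real individual differences and keeps shared artifacts. With two animals, even a close match between twitch and burst remains thin, correlational evidence.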